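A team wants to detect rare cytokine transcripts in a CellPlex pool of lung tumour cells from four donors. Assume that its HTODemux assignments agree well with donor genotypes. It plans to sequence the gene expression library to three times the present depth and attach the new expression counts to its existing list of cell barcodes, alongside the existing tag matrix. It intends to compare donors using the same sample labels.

**1. When does extra sequencing damage sample assignments in such a pool?**

It does so when tag depth passes an optimum, after which HTODemux and GMM-Demux increasingly report single cells as doublets. To detect this, call the same barcodes at 1%, 10%, 50% and 100% of tag reads, alongside demux_tags or deMULTIplex2. If the original caller's doublet fraction keeps increasing while the alternative's steadies, switch, after checking against genotypes that the alternative catches doublets and assigns enough cells.

**2. Does this plan expose the team to that problem?**

No. All the new reads come from the expression library. HTODemux works from the tag counts for a given set of cell barcodes, and both are unchanged. Tripling expression depth therefore cannot move it past its optimum, and the agreement with genotypes still stands.

**3. What should the team do?**

Changing callers or thinning counts would address a problem that this run cannot create. The team should resequence the expression library, join the validated HTODemux labels by barcode, and proceed with the cytokine comparison.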